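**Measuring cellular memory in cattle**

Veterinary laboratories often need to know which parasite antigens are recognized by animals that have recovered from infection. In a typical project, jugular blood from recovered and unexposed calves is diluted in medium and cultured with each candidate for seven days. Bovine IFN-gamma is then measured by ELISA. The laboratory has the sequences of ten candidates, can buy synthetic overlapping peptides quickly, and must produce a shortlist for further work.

For cultures of this length, the candidates should be obtained as recombinant proteins. Proliferating T cells need sustained stimulation, and short peptides are probably degraded by blood proteases too early to provide it. A pool that works overnight may therefore appear inactive after a week.

Mix 100 µL of protein at 10 µg/mL with 100 µL of blood diluted 1:5 in RPMI with glutamine, piloting this scale first. Keep endotoxin below about 0.1 EU/mL, calculated as EU/mg × µg/mL ÷ 1,000. Include medium, mitogen, a known protein antigen and an irrelevant protein made the same way. Harvest after seven days at 37°C in 5% CO₂, subtract each animal's background and set thresholds from unexposed calves.

The evidence comes from preliminary human work, and results differ among laboratories. Before screening, test a known antigen in both formats at both durations in recovered and unexposed animals. Peptide responses confined to the overnight test suggest a format artifact. If only peptides are affordable, use a short assay. Never rank candidates across formats.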